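Dear colleague,

At 37°C, leftover DNA primers can pair through short matches that would melt at 55°C. Cool a reaction to digest them, and the polymerase Dpo4, still present, extends them into duplexes that the digesting enzyme cannot touch. Any preparation that we call finished may likewise retain the means to keep changing.

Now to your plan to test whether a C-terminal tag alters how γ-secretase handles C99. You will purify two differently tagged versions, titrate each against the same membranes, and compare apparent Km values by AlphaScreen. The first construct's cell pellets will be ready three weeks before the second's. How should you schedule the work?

Your first protein could be left waiting for its partner, and waiting gives reactive molecules time to take new forms. Stored C99 is your cooled reaction, and aggregates are probably your unwanted duplexes. Experience is limited, but after a week or so at −80°C, C99 can be cleaved briskly at saturation yet give ragged signals at low concentration, probably through bead bridging. Whichever way Km shifted, you would blame the tag.

The cloner can remove the polymerase, whereas your remedy is timing. Postpone purification until both pellets are ready, process them together, and start the reactions the moment both proteins are neutralized and quantified. Don't take comfort from synthetic standards, which escape this effect. Dilute each construct's low-substrate reactions serially, and compare Km only once the back-calculated Aβ holds steady across dilutions.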